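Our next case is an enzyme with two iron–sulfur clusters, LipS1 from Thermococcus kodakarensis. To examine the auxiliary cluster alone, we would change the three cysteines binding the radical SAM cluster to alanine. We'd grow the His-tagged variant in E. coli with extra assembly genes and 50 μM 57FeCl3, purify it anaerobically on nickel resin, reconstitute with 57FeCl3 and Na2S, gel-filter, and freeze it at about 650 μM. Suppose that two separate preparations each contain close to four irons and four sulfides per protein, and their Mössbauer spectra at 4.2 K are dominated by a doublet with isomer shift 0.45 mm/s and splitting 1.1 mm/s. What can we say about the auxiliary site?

Mössbauer spectroscopy reports on every 57Fe nucleus in a sample. The isomer shift reflects oxidation state and coordination, while the quadrupole splitting reflects the asymmetry of the surrounding charge. Because we supplied the isotope during both growth and reconstitution, we see essentially all the iron, and with the three radical SAM cysteines gone, we can assign the bound cluster to the auxiliary site.

A shift of 0.45 mm/s with a splitting of 1.1 mm/s is characteristic of a diamagnetic [4Fe–4S]2+ cluster, whose irons share an average valence of +2.5. An oxidised [2Fe–2S] cluster would give a shift nearer 0.3 mm/s and usually about half that splitting. Four irons and four sulfides per protein then amount to roughly one cluster each.

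Might we have built something foreign to the protein by adding iron and sulfide? Reconstitution can fill out a smaller cluster, so these spectra strictly describe the reconstituted enzyme. However, we would need a site meant for another cluster to convert almost completely in both preparations, and we have no sign of one, such as a substantial second cluster signal or an awkward stoichiometry. Restoring a fragile cluster to its usual site is the simpler explanation, and a four-iron auxiliary cluster is common among radical SAM enzymes.

We conclude that the auxiliary site of LipS1 binds one [4Fe–4S] cluster, nearly fully occupied and mainly in the 2+ state as prepared.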